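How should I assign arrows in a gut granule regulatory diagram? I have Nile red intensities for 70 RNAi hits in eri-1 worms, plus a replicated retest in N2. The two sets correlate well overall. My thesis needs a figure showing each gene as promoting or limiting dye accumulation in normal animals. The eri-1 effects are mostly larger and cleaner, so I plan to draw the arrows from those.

Best answer: Check each sign first, because a good correlation can hide a few strong reversals. Enhanced RNAi depletes further and reaches extra tissues, and either might flip an effect.

Compute log2(knockdown/same-strain empty vector). Where the strains' confidence intervals fall on opposite sides of zero, withhold the arrow and repeat the experiment. The causes aren't established, so test them by diluting that clone with empty-vector bacteria in eri-1. Recovering the N2 direction suggests knockdown depth. Otherwise, compare gut-only with neuronal knockdown. Draw those arrows once a mutant or tissue-specific rescue supports them.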